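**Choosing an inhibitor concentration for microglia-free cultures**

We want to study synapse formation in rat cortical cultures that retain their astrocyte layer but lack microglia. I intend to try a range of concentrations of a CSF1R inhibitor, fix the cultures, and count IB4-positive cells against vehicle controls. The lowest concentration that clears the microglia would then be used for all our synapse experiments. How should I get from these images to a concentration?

**Best answer**

The usual approach is to pick the concentration at which lectin-positive cells disappear, but that can leave you with cultures that still contain microglia. In this preparation IB4 lights up the round ones, while ramified cells are barely distinguishable from background. Ramified survivors would go uncounted, and any round cells that spread out would appear to have been removed. Your synapse conclusions would inherit that mistake.

Measure depletion with a marker that sees both forms:

1. Run vehicle and every concentration on sister cultures.
2. Use 4% paraformaldehyde for 25 minutes, permeabilize in 0.1% Triton X-100, and block with 2% donkey serum for two hours.
3. Incubate at 4°C overnight with either Iba1 antibody at 1:800 or OX42, against CD11b, at 1:50. Detect with a Cy3 or Cy5 secondary for an hour, and include FITC-IB4.
4. Stain the whole series at once and image it without changing settings. Take ten or more random fields per culture, so that you aren't drawn toward bright cells.
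5. Count all antibody-positive cells, however thin or branched. Your choice of concentration rests on this number.
6. Calculate percent remaining as 100 × mean antibody count with inhibitor ÷ mean antibody count with vehicle.
7. If you want to know what happens to the round subset, score round IB4-bright cells separately, using coded files and the same brightness and size limits throughout.

You can't rescue lectin counts with a standard multiplier, because the size of the shortfall is not established and treatment may change it. If you hope to use IB4 for routine monitoring, first co-stain vehicle and inhibitor coverslips with Iba1. Mark cells from the lectin alone, then switch on Iba1 and count those you passed over. Only agreement cell for cell in both conditions justifies the shortcut.

Choose the lowest concentration that clears the antibody-positive cells, and describe the cultures as partly depleted if none does.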